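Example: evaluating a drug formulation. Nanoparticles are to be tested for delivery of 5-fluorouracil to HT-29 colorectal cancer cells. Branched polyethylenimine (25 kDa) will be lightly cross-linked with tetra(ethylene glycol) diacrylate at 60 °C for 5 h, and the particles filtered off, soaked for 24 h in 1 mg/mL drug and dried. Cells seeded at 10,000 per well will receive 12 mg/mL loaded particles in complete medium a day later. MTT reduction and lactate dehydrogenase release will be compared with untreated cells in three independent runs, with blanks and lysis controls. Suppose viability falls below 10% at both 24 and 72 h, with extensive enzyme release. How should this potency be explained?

The first thing to weigh is how much polymer the cells receive. Branched 25 kDa polyethylenimine disrupts membranes and typically kills cultured cells at roughly tens of micrograms per millilitre. Your 12 mg/mL is several hundred times higher. Cross-linking and serum may soften that toxicity, but light cross-linking leaves most amines available, and even 1% of the material acting like free polymer would give 120 µg/mL. So much polyamine could also make the medium alkaline.

The timing points the same way. Fluorouracil acts through thymidylate synthase inhibition and incorporation into nucleic acids, so it usually slows HT-29 growth first and kills over days. Near-total loss with extensive enzyme release by 24 hours fits direct membrane damage much better. Untreated cells, blanks and lysis controls cannot distinguish drug from carrier.

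The apparent potency is most likely polyethylenimine toxicity and gives no evidence of effective drug delivery. I would expect empty particles to kill about as well. Titrate empty and loaded particles down to the low µg/mL range, check medium pH, measure drug loading, and include free fluorouracil at matched doses. Credit the drug only where loaded particles outperform empty ones at a concentration the cells otherwise tolerate.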